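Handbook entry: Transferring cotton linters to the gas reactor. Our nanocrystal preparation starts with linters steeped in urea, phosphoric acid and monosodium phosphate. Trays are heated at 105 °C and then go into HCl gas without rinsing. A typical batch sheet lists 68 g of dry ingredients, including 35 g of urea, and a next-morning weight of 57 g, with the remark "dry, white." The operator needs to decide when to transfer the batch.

Such readings arise because water evaporates long before urea finishes decomposing.

1. Hold this batch back, because undercured cotton, however white, blackens irreversibly on contact with room-temperature HCl gas.
2. Continue ventilated heating for two to three days altogether, since urea's labile products must also decompose.
3. Weigh twice daily and stop when readings flatten near dry ingredients minus urea, here slightly above 33 g. Heating indefinitely browns the cotton.
4. Gas a small portion first, because the tolerable residue level is unknown. If it blackens, cure the remainder longer.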